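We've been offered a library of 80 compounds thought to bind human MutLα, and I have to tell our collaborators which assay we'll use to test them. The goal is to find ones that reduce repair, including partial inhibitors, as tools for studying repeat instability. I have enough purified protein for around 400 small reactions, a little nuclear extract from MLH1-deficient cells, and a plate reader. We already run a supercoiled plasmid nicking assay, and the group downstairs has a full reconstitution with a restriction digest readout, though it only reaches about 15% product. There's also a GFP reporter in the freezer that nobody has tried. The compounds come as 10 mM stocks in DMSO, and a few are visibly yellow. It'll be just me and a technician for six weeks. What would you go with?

I'd screen with your supercoiled plasmid nicking assay and confirm the best hits in the reconstitution downstairs. Nicking already works in your hands and can resolve partial inhibition, whereas a 30% inhibitor would only move the reconstitution from 15% to about 10%. Tell your collaborators that the screen measures endonuclease activity and could miss compounds that block recruitment by MutSα or MutSβ.

Spend the first week and about 40 reactions finding conditions that nick 30 to 50% of the plasmid and checking DMSO tolerance. If you can, use the PCNA- and RFC-stimulated reaction with ATP, since it covers more mechanisms than manganese-driven nicking alone. Confirm that the activity is really MutLα's, ideally with the PMS2 D699N mutant.

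Then screen at 50 µM in 0.5% DMSO, with a 15-minute preincubation, once on each of two days. With DMSO and no-enzyme lanes on every gel, that takes about 200 reactions. Follow up anything that inhibits both times by more than three standard deviations of the DMSO controls. Allow 100 reactions for dose responses on the best six or so, which will separate weak inhibitors from those that plateau at partial inhibition. Keep the last 60 for repair assays in the final two weeks, and book those now.

The likeliest false positives are DNA binders, aggregators and metal chelators. Retest hits with 0.01% Triton X-100 and against an unrelated nicking enzyme, which costs no MutLα. Keep the yellow compounds, since the gel avoids most of the optical interference you'd get in a plate reader.

If the reconstitution proves too noisy, confirm in your MLH1-deficient extract complemented with limiting MutLα. Either way, use a 3′-nicked substrate, because 5′-directed repair can bypass the endonuclease. Should the screen find nothing, put the remaining protein into testing small compound pools for repair inhibition. I'd save the GFP reporter for later work on confirmed hits, when permeability and toxicity become the questions.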